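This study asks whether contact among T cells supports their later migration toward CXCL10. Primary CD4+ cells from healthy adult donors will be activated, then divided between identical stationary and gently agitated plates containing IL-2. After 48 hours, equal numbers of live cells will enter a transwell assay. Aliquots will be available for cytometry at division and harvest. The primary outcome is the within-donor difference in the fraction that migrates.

Activation will be analysed before migration, because agitation is expected to reduce surface CD25 and ICAM-1 despite IL-2 supplementation. Migration alone could therefore misrepresent contact's role. Both aliquots will be stained, and each donor's harvest intensities across live single cells will give d = log2(agitated / stationary) per marker. Existing evidence is scant and varies among laboratories, so a pilot will check the predicted negative sign.

If the markers decline, migration differences will be reported as joint effects of agitation, contact and activation. Any contact claim will require separate support from stationary LFA-1 blockade.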